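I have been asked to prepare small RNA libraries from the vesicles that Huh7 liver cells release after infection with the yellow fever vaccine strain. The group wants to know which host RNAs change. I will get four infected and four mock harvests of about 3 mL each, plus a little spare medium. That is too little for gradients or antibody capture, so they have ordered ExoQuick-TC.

What else will be in that pellet? Polymer brings down virions too, and only in the infected samples. Filtering viral reads would neither restore lost depth nor identify host RNA that came with virions. RNase cannot enter intact particles, but flavivirus virions are more heat-sensitive than vesicles, so I can open them with the enzyme already waiting. I need both, since heat alone removes infectivity but leaves traces of viral RNA.

Every harvest, including the mocks, will go through these steps so that processing cannot pass for infection.

1. I will clarify the medium at 5,000 × g for 1 hour at 4°C.
2. I will add RNase A to 1 U/mL, without detergent.
3. I will then heat it at 56°C for 1 hour.
4. I will spin out denatured serum protein at 3,000 × g for 15 minutes at 4°C.
5. I will precipitate the supernatant with ExoQuick-TC as directed.
6. I will drain the pellet thoroughly and lyse it directly in strong denaturant, so leftover RNase cannot reach the cargo.

The evidence comes from West Nile virus, so the spare medium goes into a pilot first. I will test pellets from untreated, heated, and heated-plus-RNase aliquots by plaque assay and viral RT-PCR. I need the untreated pellet positive and the fully treated pellet negative in both. Normal containment continues until inactivation is confirmed.

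I also need surviving vesicles. I will look for intact particles of about 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Selective cargo loss remains possible, so I will compare several host RNAs by RT-qPCR in treated and untreated mock, remembering that digestion of external RNA may explain some decline. My report will call the product a mixed vesicle preparation.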